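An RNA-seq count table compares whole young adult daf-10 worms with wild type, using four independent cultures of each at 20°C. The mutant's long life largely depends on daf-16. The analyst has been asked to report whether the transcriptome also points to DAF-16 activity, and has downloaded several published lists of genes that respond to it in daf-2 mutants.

The usual score averages induced targets such as sod-3 and mtl-1. Its flaw is the assumption that every mutant needing DAF-16 reproduces the daf-2 program.

Write each gene's log2 change as its daf-2 change multiplied by a weight. If all weights were equal, any target would serve. In daf-10 young adults, most weights are near zero, and the exceptions belong mainly to repressed genes, which fall roughly two- to fivefold. An induced-gene average thus stays near zero, and pooling everything dilutes the signal.

It follows that each direction needs its own test. Match lowered genes to repressed targets, and raised genes to induced targets. With n changed genes, K targets and N measured genes, chance predicts nK/N matches. Apply a hypergeometric test for each list.

Keep genes shared with DAF-12 or pathogen responses, since discarding them discards signal. Overlap is only indirect evidence, so remeasure hits on identical bacteria in wild-type, daf-16 null and daf-12 null backgrounds, each with and without the daf-10 mutation. Credit DAF-16 only where its loss shrinks the change, with a significant interaction.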